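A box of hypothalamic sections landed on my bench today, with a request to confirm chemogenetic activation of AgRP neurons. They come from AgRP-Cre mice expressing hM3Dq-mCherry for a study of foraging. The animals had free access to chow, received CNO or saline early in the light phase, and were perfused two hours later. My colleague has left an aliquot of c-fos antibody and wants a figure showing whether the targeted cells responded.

Would c-fos miss a response here? That is a risk with Gs-DREADDs in AgRP neurons, which can raise phosphorylated CREB and prolong feeding without detectable c-fos induction. These mice express hM3Dq, however, which couples to Gq. It depolarizes these neurons and induces c-fos strongly, so the antibody I was given is the right one. I will stain for c-fos and mCherry, calculate the percentage of mCherry cells with c-fos-positive nuclei in each mouse while blind to treatment, and compare CNO with saline as usual.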